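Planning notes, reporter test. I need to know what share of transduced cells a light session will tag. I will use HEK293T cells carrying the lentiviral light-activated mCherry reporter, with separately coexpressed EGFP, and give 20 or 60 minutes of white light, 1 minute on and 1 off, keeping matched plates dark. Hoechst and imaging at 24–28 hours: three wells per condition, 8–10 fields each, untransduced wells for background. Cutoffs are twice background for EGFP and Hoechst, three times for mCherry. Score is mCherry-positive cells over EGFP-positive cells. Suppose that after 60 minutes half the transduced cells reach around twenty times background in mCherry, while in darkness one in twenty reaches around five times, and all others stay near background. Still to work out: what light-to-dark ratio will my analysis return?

The score counts cells above a cutoff, so what matters is which cells clear three times background in mCherry. After 60 minutes of light, the responders sit at around twenty times and pass easily, giving 50% of EGFP-positive cells. In darkness, the leaky cells sit at around five times and also pass, giving 5%. All the others stay near background and score negative.

The lit positives are about four times as bright as the dark positives, but brightness adds nothing once a cell is over the line. Could the dim dark cells be near enough to the cutoff to upset the count? Five times is comfortably above three, so modest scatter would lose only a few and nudge the ratio up slightly. EGFP is expressed independently of the light response, so the denominator is comparable between plates.

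For the 60-minute session, the analysis will return 50% tagged in light against 5% in darkness, a light-to-dark ratio of about 10.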